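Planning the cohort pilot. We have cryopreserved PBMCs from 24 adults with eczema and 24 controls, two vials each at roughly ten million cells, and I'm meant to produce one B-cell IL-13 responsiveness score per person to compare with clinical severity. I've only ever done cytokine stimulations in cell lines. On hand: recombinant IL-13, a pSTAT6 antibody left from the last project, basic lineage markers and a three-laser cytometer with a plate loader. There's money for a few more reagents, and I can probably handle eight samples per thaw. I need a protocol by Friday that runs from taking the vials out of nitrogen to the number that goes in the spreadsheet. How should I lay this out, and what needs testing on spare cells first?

I'd score each person as percent CD23-positive B cells after 24 hours with IL-13, minus that in a parallel untreated culture. Keep pSTAT6 secondary: it can overrate donors rich in a truncated IL-13Rα1 isoform that triggers phosphorylation but dampens later responses. Buy anti-CD23, a B-cell negative selection kit, IL-4 as a positive control, fixable viability dye, and methanol-compatible CD20 (cytoplasmic clone H1) and CD27 antibodies.

Thaw quickly at 37 °C, wash in warm medium with DNase, count and rest two hours in RPMI with 10% FBS. Reserve 1.5 million PBMCs and isolate B cells from the rest. Culture duplicates with and without 20 ng/mL IL-13 for 24 hours, then stain viability, CD19, CD27 and CD23. Aim for 2,000 live single B cells per well and average the duplicates.

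Viability-stain the reserved PBMCs and plate 500,000 per well: unstimulated, IL-13 and IL-4 at 20 ng/mL. After 30 minutes at 37 °C, add PFA to 2% for ten minutes. Wash, add cold 90% methanol for 30 minutes on ice, wash twice and stain CD3, CD20, CD27 and pSTAT6 for an hour.

On spare cells, first check B-cell yield, the old pSTAT6 antibody and your markers' methanol tolerance. Then titrate IL-13 from 0.1 to 100 ng/mL, lowering your dose if nearly all cells turn CD23-positive, compare 24 and 48 hours, and repeat one donor on three days. Fix exclusion rules now, such as viability below 70%.

Run seven batches, each with up to seven mixed cases and controls plus one reference donor, using single-use cytokine aliquots. Reserve second vials for repeating extremes. Record naive B-cell scores too, plus a low dose if cells allow, since subset proportions and sensitivity may differ in eczema.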